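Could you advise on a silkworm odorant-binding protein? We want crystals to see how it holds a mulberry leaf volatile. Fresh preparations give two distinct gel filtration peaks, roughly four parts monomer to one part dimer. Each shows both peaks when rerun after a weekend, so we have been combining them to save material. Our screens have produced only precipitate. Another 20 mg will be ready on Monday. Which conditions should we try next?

Traces like yours arise when monomer and dimer exchange over days, while the column separates them in about an hour. You therefore briefly have two different samples. Possibly only one crystallizes, and combining or storing them loses that opportunity. I would keep your screens and change the timing.

On Monday, separate half the batch, leave out the overlapping fractions and set trays from each peak immediately. Refrigerate the other half at several mg/mL, where dimer may overtake monomer and provide enough for full screens.

From Tuesday through at least Thursday, make identical analytical injections of that stock. Calculate the dimer's share of the two peak areas, and check reducing and nonreducing gels for degradation and disulfides.

When the share stops climbing, prepare plates and separate the stock. Go earlier if aggregates increase or recovery slips. Screen the dimer at once, matching the monomer's mg/mL and temperature. Flash-freeze what remains, and verify a thawed aliquot by gel filtration.

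Evidence here is sparse, and I cannot promise that mixing caused your precipitate. Screening both fresh species will show whether either does better.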